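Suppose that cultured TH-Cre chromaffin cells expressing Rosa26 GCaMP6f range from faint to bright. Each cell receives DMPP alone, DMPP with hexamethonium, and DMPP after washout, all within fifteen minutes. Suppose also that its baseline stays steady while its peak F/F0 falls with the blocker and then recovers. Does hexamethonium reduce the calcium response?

Write the background-subtracted signal as F = A + Nq, where A is autofluorescence, N is indicator amount, and q is brightness per molecule, which rises with calcium.

Comparisons between cells can mislead, because barely fluorescent TH-Cre chromaffin cells give much smaller DMPP ratios than bright ones, possibly through lower N.

Here, each cell is its own control. A and N stay effectively fixed, and recovery rules out simple rundown. With F0 steady, a lower peak means lower q, and therefore less calcium. Analyze the paired ratios as usual and report reversible inhibition.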